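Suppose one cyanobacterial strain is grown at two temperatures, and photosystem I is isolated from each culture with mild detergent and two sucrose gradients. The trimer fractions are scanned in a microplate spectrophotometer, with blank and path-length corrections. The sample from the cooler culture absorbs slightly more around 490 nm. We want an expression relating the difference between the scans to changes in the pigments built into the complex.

Absorbances add, so each scan contains the complex plus any carotenoid loosely accompanying it. Define S(λ) = N × A(λ)/Q, where N is chlorophylls per monomer and Q is the area over 550–750 nm. Carotenoid barely contributes to Q, giving

S(λ) = P(λ) + cK(λ).

Here P represents integral pigments, c counts loose carotenoids per monomer, and K is the spectrum of one. Subtracting warm from cool gives

D₁ = ΔP + ΔcK.

Two gradients do not guarantee that Δc is zero, and one extra carotene contributes roughly 2% of the red maximum. Because an integral carotenoid also resembles K, this equation cannot separate the terms at 350–520 nm. HPLC likewise measures their sum.

We must therefore change c while preserving P. Pass both samples, in parallel, through another mild sucrose gradient, collect the trimers and rescan:

D₂ = ΔP + Δc′K, so D₁ − D₂ = (Δc − Δc′)K.

A carotenoid feature that disappears was thus loose pigment, provided the red difference stays constant. If that changes too, suspect damage or free chlorophyll. Nothing ensures that Δc′ reaches zero, so repeat while the signal shrinks. Only persistent features are candidates for ΔP, to be confirmed by analysing the repurified pigments.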